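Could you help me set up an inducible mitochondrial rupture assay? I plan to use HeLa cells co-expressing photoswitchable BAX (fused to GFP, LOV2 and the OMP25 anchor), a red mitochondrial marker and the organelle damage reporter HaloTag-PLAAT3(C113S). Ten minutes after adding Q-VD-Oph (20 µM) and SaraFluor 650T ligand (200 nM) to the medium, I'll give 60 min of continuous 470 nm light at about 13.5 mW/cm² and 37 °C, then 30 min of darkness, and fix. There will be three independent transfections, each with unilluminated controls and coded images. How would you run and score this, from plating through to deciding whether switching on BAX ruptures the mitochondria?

The signal starts as soluble reporter, picks up dye and collects on damaged membranes, so I would first ask what else could send it there. Your light dose is about 49 J/cm², enough to cause some oxidative stress and perhaps mitochondrial fragmentation. To mimic BAX, though, it would have to breach mitochondria in many cells within 90 minutes, which is unlikely at 470 nm with the temperature held steady. Illuminated cells expressing GFP-LOV2-OMP25 without BAX will check this cheaply.

Signal could also be misassigned at the imaging step. PLAAT3 can associate with peroxisomes, and ruptured mitochondria may lose a soluble red marker. Neither should dominate if you require reporter on a mitochondrial outline, using the anchored GFP to confirm it. Caspase inhibition acts downstream of BAX, so it preserves the damage while keeping affected cells attached for counting.

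Plate on glass-bottomed dishes, transfect the next day at roughly 60% confluence, and allow about 24 hours of expression in darkness. Handle the cells under dim red light, and give illuminated and wrapped dishes identical additions and timing. Leave the ligand and Q-VD-Oph in throughout, which gives 100 minutes of labelling. Fix in warm 4% paraformaldehyde for 10–15 minutes in the dark, wash without detergent, and collect confocal stacks at fixed settings.

Select cells by GFP and overall Halo expression, regardless of mitochondrial shape. Score roughly 100 per condition per transfection, calling a cell positive when mitochondrial Halo rings or foci exceed a preset threshold, such as three structures at twice the nearby cytosolic intensity. Compare the three paired light and dark percentages. I expect the plan to work, and a consistent rise with light, with little recruitment in the BAX-free cells, would support the conclusion that switching on BAX ruptures at least the outer mitochondrial membrane.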